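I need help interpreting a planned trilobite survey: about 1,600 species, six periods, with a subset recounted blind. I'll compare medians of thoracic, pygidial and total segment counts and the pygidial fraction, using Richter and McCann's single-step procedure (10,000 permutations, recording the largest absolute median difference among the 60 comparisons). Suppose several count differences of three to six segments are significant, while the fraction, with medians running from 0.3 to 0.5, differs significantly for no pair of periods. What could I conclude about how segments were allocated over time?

The interpretation depends on what each comparison is tested against. Six periods give 15 pairs, and four traits give 60 comparisons. Each permutation contributes its largest absolute median difference, and roughly the 95th percentile of those maxima becomes a common threshold. This works well when all the differences are on comparable scales.

Here, three traits are measured in segments, while the fourth is a proportion. Shuffled count medians will readily differ by a segment or more somewhere among the 45 count comparisons, so the counts will set the threshold, probably at roughly one to three segments. The largest observed difference in the fraction is 0.2, smaller than even the half-segment step by which count medians move. The fraction therefore has essentially no chance of reaching significance, however real its change. Expressing it as a percentage would turn the same difference into 20 and alter the verdict, showing that the outcome depends on units.

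A lesser concern is that single-step correction is more conservative than step-down correction. That usually matters for borderline comparisons, and switching would not rescue this analysis, because any count comparisons remaining in the set would still dominate the maximum.

The nonsignificant result therefore gives no evidence that allocation stayed constant. The significant count differences stand, but a shift in the median fraction from 0.3 to 0.5 is substantial: in a 20-segment trunk, it corresponds to six pygidial segments versus ten. With about 1,600 species, it probably reflects a real difference in allocation, unless the extreme periods are very thinly sampled. The fraction should be retested with its own permutation maximum across its 15 pairs, dividing alpha among the four traits if overall error control is wanted. Alternatively, every difference can be standardised by its permutation standard deviation before the maximum is taken.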